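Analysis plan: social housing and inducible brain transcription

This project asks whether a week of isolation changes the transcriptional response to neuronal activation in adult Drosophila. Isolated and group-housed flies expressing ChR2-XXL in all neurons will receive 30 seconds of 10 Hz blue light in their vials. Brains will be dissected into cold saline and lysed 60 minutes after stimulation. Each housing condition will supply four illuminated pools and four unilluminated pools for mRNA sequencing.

The primary endpoint will be mRNA abundance at 60 minutes. A later harvest, at about 90 minutes, is needed when dissected brains are stimulated with high KCl, because their response at one hour is weak and consists mostly of stress genes. Here the stimulus is light delivered to living flies, which produces strong induction within the hour. The scheduled collection therefore stands.

We will process all groups at the same time of day and balance them across library batches. Before testing the housing effect, we will verify stimulation in the group-housed flies, expecting hr38 to rise by tens of fold and sr by roughly tenfold.

Gene counts will be fitted with a negative binomial model containing housing, illumination and their interaction. The interaction term tests whether isolation changes induction. We will report effect sizes and control the false discovery rate at 5%.

Leading candidates will be checked by qPCR in fresh samples, including illuminated flies without the channel to identify responses to light alone. Conclusions will apply to whole brains, since individual cell types can respond differently.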